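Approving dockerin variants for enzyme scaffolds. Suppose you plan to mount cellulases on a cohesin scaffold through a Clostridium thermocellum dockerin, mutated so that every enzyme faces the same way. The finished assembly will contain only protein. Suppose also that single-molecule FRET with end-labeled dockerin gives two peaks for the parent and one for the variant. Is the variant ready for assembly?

Approval needs evidence from unlabeled protein. In the Ruminococcus champanellensis complex, a terminal acceptor label disfavors one orientation of dockerin R191A/L195E. That orientation has no FRET peak, yet is the majority in dye-free pulling, and labeled wild type still shows both peaks. The bias in C. thermocellum is unsettled, so start with this procedure.

1. Prepare the variant with and without its label, because a parent with two peaks cannot vouch for a mutant.
2. Choose one dye-independent readout, so that assay differences cannot pass for label effects. Try atomic force microscopy first, pulling at 400 nm/s with site-specific tethers. Keep traces showing a ddFLN4 marker unfolding on each partner, which identifies properly tethered complexes.
3. Confirm that the readout distinguishes both orientations in the unlabeled parent. Otherwise, an absence means nothing.
4. Measure both variant preparations, staying close to the assembly buffer and binding time, since either may affect the populations.
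5. Approve the variant only if the targeted orientation is missing from the unlabeled preparation.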